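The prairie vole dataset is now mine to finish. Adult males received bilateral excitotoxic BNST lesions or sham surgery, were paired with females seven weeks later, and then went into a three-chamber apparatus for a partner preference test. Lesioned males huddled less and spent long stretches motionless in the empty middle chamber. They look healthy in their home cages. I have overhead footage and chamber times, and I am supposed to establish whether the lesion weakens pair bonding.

A motionless animal can be resting, seizing or recovering from a seizure, and chamber times look identical in all three cases. That matters because the BNST is largely inhibitory. Removing its GABAergic cells can leave male mice epileptic after a month or two, apparently with attacks on entering new surroundings. I cannot assume voles respond alike, but I can test it.

I will start with blinded screening for clonus and falls, plus a look at the death records. The decisive work is simultaneous EEG and video in lesioned and sham males, spanning several days at home, the move and a repeat test in an unfamiliar apparatus. With thresholds set from baseline and shams, I will examine each solitary spell for spiking or large discharges that give way to a flattened trace.

Then I will report how many voles seized and compute preference twice, once excluding seizures through EEG recovery. A persisting deficit might still stem from epilepsy, and a brief clean recording could miss rare or deep events. Meanwhile, my draft will say that lesions reduced huddling, possibly through seizures.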